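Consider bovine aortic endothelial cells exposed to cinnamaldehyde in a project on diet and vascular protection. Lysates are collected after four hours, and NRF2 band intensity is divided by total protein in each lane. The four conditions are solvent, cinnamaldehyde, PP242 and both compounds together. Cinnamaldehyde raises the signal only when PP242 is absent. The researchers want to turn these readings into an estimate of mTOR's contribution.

Repeat the comparison with Torin1 at matched mTOR suppression before assigning any contribution. The reason follows from what generates each reading.

Define induction, I, as normalized NRF2 with cinnamaldehyde minus that without. Let M be the induction lost through mTOR inhibition and X the loss through PP242's other actions. In a simple additive model:

I(vehicle) − I(PP242) = M + X.

Replication sharpens this sum without separating its terms. Losing phospho-S6K does not separate them either. Nor does rapid NRF2 turnover require a positive M, because considerable translation continues without mTORC1.

A chemically distinct active-site inhibitor should share M but is less likely to share X. Titrate both drugs to equivalent phospho-S6K and phospho-4E-BP1 suppression, add rapamycin and starvation as supporting arms, and test each I against vehicle. If only PP242 lowers I, X probably dominates. If Torin1 also lowers it, M plausibly matters and warrants genetic confirmation.

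HEK293T cells can show the PP242-only pattern, although support is slim and inconsistent across laboratories. Determine which pattern your endothelial cells follow before modeling anything downstream.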